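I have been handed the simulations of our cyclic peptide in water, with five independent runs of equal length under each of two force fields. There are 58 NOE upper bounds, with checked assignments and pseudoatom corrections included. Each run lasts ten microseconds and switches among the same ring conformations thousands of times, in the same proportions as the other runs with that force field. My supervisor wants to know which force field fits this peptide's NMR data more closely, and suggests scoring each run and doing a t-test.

Before I score anything, I should ask whether one run can stand for the ensemble. An NOE averages over all the molecules in the tube and weights short distances heavily. When runs settle into different conformations, each misses contacts that another supplies. Separate scores then exaggerate the violations, and the distances have to be pooled first.

These runs, however, all cover the same conformations in the same proportions. Each already represents its force field's ensemble, and pooling nearly identical distances would hand me the same distances back. The suggested analysis is sound, so I will go ahead with it.

1. I will discard the same equilibration period from every run.
2. For each restraint in each run, I will calculate r = [mean(d^−6)]^(−1/6), where d is the distance in a frame. The exponent is 6 because microseconds far exceed a small peptide's tumbling time.
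3. I will take max(0, r − upper bound), add up the violations and divide by all 58 restraints. The bounds already contain pseudoatom corrections, so I will add none.
4. I will look over the largest violations, as I always do, to see which part of the ring fits worst.
5. I will compare the two sets of five scores with Welch's t-test, and report the difference in ångströms with its 95% confidence interval. The size matters, because runs this consistent can make a trivial gap significant.

Is the scatter between runs the right uncertainty? It would be too narrow for a claim about peptides in general, since the better force field can change from one molecule to the next. I have only been asked about this molecule, and independent runs measure the sampling noise in that answer. My summary will say which force field fits these 58 bounds more closely, if either does, and by how much.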